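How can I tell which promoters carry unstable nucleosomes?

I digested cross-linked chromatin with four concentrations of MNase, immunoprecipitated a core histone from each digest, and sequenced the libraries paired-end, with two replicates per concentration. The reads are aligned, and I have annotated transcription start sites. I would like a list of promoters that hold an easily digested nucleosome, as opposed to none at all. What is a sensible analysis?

MNase cuts ordinary chromatin mainly in the linkers, but it cuts inside fragile nucleosomes even at your lowest dose. Their DNA therefore enters the library already short, and a nucleosome-sized window shows a gap. Including all sizes will not rescue it, because short fragments may be only a few percent of that library. You need to give them their own track and their own denominator.

1. Turn off any filters that discard short inserts. Split each digest into fragments under 140 bp and fragments of 140–200 bp, checking that the boundary sits just below the mononucleosome peak.
2. Pool consistent replicates within each concentration. Convert each size class in each digest to counts per million (CPM) of its own total. You need no spike-in.
3. Call candidates from the lightest digest's short fragments. Call ordinary nucleosomes from the 140–200 bp fragments pooled across digests.
4. Require at least five fragments per candidate. Keep those that overlap no ordinary nucleosome, or whose short CPM is at least four times their mononucleosomal CPM in the lightest digest.
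5. Regress log2(short CPM + pseudocount) on log2(MNase concentration) for each candidate, with the median of the sample medians as the pseudocount. Remove the slopes' GC trend by LOESS with span 0.1. Strongly negative scores mean instability.
6. Plot score against rank, with both axes scaled to a range of one. Call the low tail fragile, up to where the smoothed curve's slope first falls below one. List promoters with such a position within 200 bp upstream of the start site.

Those promoters should show a light-digest short-fragment peak inside the mononucleosomal trough, whereas heavy-digest short fragments should follow the ordinary array.

Before interpreting absences, calculate depth as fragment count × 170 / mappable genome size. Aim above 240 overall and 1.3 for light-digest short fragments. Even then, a missing call does not prove that a promoter is empty.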